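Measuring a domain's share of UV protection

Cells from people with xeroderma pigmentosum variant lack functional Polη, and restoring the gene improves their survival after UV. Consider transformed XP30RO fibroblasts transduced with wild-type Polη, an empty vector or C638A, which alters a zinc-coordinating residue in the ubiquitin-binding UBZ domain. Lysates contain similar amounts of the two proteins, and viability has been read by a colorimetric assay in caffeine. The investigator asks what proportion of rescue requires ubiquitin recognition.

Survival curves from UBZ point mutants can show a larger defect than removal of the entire domain produces. Such mutants may be plentiful in lysates yet scarce on chromatin, so C638A alone cannot give the proportion.

The essential comparison uses Polη 1–511, fitted with a C-terminal nuclear localization signal, and a full-length PIP2 mutant that controls for the lost PCNA-binding box. Assess chromatin association for all constructs, irradiated and unirradiated, by detergent extraction, micrococcal nuclease digestion and immunoblotting of each fraction.

Let D be the dose leaving 37% survival. When C638A is depleted from chromatin and protects less than the truncation, estimate the contribution as (D of PIP2 mutant − D of truncation)/(D of wild type − D of vector). Expect partial dependence. Agreement between the designs, with normal chromatin levels, instead supports the simple interpretation.

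Redundancy can conceal a contribution, so also mutate every remaining PIP box in both lengths of protein. Weaker rescue by the truncated form implicates the UBZ. None of this isolates the domain exactly, because truncation also removes RAD18-binding, REV1-binding and regulatory sites.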